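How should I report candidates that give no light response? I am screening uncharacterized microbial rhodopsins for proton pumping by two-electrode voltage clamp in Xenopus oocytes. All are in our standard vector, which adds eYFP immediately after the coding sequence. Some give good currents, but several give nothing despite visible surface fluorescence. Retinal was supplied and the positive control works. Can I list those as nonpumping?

List them as undetermined for now. Your vector could be responsible, because a direct C-terminal fusion can eliminate photocurrent while still fluorescing at the surface. Switching to a short epitope can fail in the same way.

Retest each silent candidate in two forms. First, restore its native C terminus with no tag. Second, since bare protein may be delivered poorly, build an assisted version. Its parts run as follows: rat gastric H+/K+-ATPase β-subunit residues 1–105, the first ten Coccomyxa rhodopsin residues, your candidate minus any predicted targeting peptide, the Kir2.1 Golgi trafficking signal, eYFP, and the Kir2.1 ER export signal.

Run both beside the old fusion and your control in shared oocyte batches. Use about 30 ng of cRNA, allow two to three days at 16°C in 1 µM all-trans-retinal, and test from −120 to +30 mV.

This layout rests on essentially one protein, so rescue isn't assured. If nothing responds, try a different assay on untagged protein. Your candidates that already give good currents can stay as they are.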